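In macaque gap tasks and urgent human tasks that require looking away from a cue (an antisaccade), accuracy falls below chance for eye movements (saccades) launched about 100 ms after the cue. Earlier movements are guesses. Then the cue captures gaze, and accuracy quickly recovers to a plateau. Averaged accuracy therefore mixes capture, lapses (plateau errors) and response timing, so a group can score worse just by responding sooner.

Lapses may be failures to apply the rule, although late capture could also explain them.

Results differ between labs, so check the timing in your own task. In non-urgent human tasks with no gap between fixation offset and cue, the dip and quick plateau aren't established. Errors there are timed like ordinary looks toward a cue, averaging roughly 200–250 ms, about 100–130 ms before correct responses. Some people also make many very fast errors. Nor is the dip established in macaque no-gap trials, which rarely yield early responses.

The cheapest check uses existing trials:

1. Compute processing time as saccade onset minus cue onset, keeping fast guesses.
2. Count first saccades within 45° of the goal as correct and within 45° of the cue as errors. Report other directions separately.
3. Plot correct / (correct + errors) against processing time in sliding bins (40 ms per subject, 20 ms pooled).

To sample early responses, extinguish the fixation spot after 1,000 ms as the go signal. Flash the cue for 100 ms at an unpredictable location after a 100 ms gap, occasionally 200 ms, interleaved with no-gap trials. In macaques, this makes early responses common. A workable human recipe uses 0–350 ms gaps and a deadline 450 ms after fixation offset. Pilot until processing times cover 0–300 ms, and plan several thousand trials per subject.

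To compare groups, fit the maximum of two sigmoids, one falling from 0.5 and one rising. Compare time to 75% correct, the dip below chance and plateau height, bootstrapping trials for confidence intervals. This separates changes without identifying their causes. Well-trained macaques recover roughly 15 ms earlier as adults than as adolescents, probably through maturation, although earlier practice could contribute.

Averaged accuracy is right for asking only whether overall performance on a fixed task changed.

Otherwise, let your plot decide. If nearly all responses lie on the plateau, use the average, adding gap trials if you need early capture. If accuracy dips or climbs, compare curves, counting lapses only on each group's own plateau. If it is still climbing at the longest times, first try extending the deadline and sampling beyond 300 ms before counting any lapses.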